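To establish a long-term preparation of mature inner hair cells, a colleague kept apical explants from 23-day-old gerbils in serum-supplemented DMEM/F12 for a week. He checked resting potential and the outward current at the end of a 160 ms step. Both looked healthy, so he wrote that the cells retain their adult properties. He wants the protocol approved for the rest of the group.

Neither check demonstrates maturity. Ordinary medium's calcium suppresses the resting transducer current, so cells typically lose BK by about day 5 and regain immature I_K1, roughly 100 pA by day 8. Slow outward current and resting potential can still look normal.

He should measure BK at 0.7–1 ms after stepping from −84 to −25 mV, and seek I_K1 by hyperpolarising from −64 mV. Buffering free calcium to 40 µM with roughly 2.2 mM HEDTA should preserve more BK. Evidence is thin, so he should verify this against fresh tissue before approval.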